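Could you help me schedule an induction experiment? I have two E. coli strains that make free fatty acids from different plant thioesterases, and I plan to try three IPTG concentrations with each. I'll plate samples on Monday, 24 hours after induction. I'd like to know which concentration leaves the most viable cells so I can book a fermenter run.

Leave room in your schedule through Saturday. Colonies of some E. coli fatty acid producers reportedly keep arriving for five days or so, even though a sister strain finishes in two, so Tuesday's count may miss survivors.

Use LB agar without antibiotics. After Monday night at 37°C, mark the colonies, bag the plates and recount daily at room temperature. Don't drop a strain for lagging, since it could turn out far more viable than the other or just as weak. Pick your IPTG concentration once all the counts have stopped increasing.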